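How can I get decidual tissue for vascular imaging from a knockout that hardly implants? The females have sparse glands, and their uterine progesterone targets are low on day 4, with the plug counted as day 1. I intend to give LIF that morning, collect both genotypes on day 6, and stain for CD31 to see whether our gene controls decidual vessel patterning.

Move the LIF dose, 50 µg intraperitoneally, to day 5, after checking that progesterone targets recover by then, since that timing comes from just one line. Sluggish priming can delay receptivity, so day 4 dosing may leave you nothing to image. Compare day 7 mutants with day 6 controls to match time since attachment. Misplaced vessels could still reflect inadequate priming, so also test both genotypes after diapause. Ovariectomize on day 4, give progesterone daily from day 5, add estradiol plus LIF on day 9, and image on days 11 and 13.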